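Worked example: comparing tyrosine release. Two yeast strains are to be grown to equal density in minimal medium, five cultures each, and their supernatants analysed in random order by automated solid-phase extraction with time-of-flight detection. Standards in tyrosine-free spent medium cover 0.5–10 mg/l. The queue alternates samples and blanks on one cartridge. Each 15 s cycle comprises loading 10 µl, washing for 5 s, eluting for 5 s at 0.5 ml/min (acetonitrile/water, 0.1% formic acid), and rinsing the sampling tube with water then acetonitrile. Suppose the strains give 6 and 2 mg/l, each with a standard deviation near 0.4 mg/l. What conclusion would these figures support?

With one cartridge and such a short cycle, the first thing to consider is whether tyrosine from a high sample carries into later injections. Each elution passes about 42 µl through the cartridge, the sampling tube gets two rinses, and the intervening blank repeats the whole cycle. Even if a pessimistic 10% carried over per cycle, only about 1% would reach the next sample, or 0.06 mg/l after a 6 mg/l well. That is tiny beside a 4 mg/l gap. With random order, carryover would tend to blur the contrast, and your blanks would show it directly.

Ion suppression also deserves a thought, since there is little separation before the detector. However, standards in spent medium account for the shared matrix, and both means lie within the calibrated range. To create this result, one strain's supernatant would have to suppress the signal three times as strongly as the other's. That is unlikely for yeast grown to equal density in the same minimal medium.

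The figures therefore support a real, roughly threefold difference in extracellular tyrosine. With five cultures each and standard deviations of 0.4 mg/l, the 4 mg/l difference has a standard error of about 0.25 mg/l and a 95% confidence interval of about 3.4 to 4.6 mg/l. You can conclude that the first strain has greater net tyrosine release under these conditions, although the measurement does not distinguish greater production or efflux from lower reuptake.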